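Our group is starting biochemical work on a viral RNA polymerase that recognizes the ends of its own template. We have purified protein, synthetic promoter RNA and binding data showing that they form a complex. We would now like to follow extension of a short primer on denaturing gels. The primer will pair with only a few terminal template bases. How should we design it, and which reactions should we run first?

Let the template's position in the enzyme set your overlap. It is tempting to add matches for a stronger duplex, but the protein may hide the very base you are trying to pair with, and one match too many can stop the reaction.

First, look for a pre-initiation structure. Identify the template base at +1, where the incoming NTP binds, and see whether the following base is sequestered. End your primer opposite +1. Lacking a structure, try two-base and three-base overlaps on the same primer body.

Second, challenge every candidate with three mixes. Start without the NTP matching the known or suspected +1 base, if extension remains possible. Next include that NTP, and last include all four. Give this comparison the most attention. An overreaching primer can yield some product in the first mix and none afterward, probably because the free nucleotide outcompetes it at +1. If you see that pattern, reduce the overlap.

Third, run one control without primer and another with a dinucleotide complementary to the first two template bases, using a labeled NTP so that either product is visible. Some active enzymes make no detectable unprimed RNA, so rely on the dinucleotide to separate an initiation problem from inactive protein.

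Fourth, verify where copying starts by omitting a nucleotide to force a stop. Add the last template position copied to the primer length and subtract the overlap to predict the band. Misincorporation can produce additional bands roughly two nucleotides above it. If your template links both promoter ends, the full mix may yield two long products about ten nucleotides apart, possibly depending on whether the enzyme passes the bound 5′ hook.

Support for the primer effect is narrow, and the competition is inferred. An enzyme that seats its template deeper or lets it slide may tolerate both overlaps, which your three mixes will reveal.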